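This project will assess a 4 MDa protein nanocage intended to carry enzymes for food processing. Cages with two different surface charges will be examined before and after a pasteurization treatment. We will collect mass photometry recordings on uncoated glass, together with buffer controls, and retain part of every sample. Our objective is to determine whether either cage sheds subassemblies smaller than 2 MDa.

Low-mass events can arise when real subassemblies land, but they may also accompany intact particles briefly touching the glass. Buffer controls cannot reproduce the second source. If charge or heating changes adhesion, the stickier cage could falsely appear more stable. This behavior is inferred from rAAV8 in PBS, so we will test whether it applies to our cages.

We will first plot complete signed histograms for both designs, treated and untreated. Binding and unbinding will be counted in matching windows around +4 and −4 MDa to obtain U = unbinding/(binding + unbinding). We will then compare U with counts from 0 to 2 MDa and from −2 to 0 MDa. If both spreads track U, we will flag a probable contact artifact. Neither untreated samples nor negative counts will be subtracted as a correction.

Retained material will undergo sedimentation velocity analysis at 230 and 260 nm. Shedding will be reported only when species sediment more slowly than intact cages. If none do, the broad counts will be classed as background. Counts lacking this check will remain unassigned.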